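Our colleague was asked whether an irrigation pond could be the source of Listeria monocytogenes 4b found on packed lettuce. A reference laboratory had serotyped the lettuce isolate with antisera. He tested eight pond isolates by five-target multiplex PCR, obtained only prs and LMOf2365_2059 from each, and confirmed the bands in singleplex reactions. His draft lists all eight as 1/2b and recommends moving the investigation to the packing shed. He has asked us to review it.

The bench work is sound, but the serotype mismatch on which the recommendation depends has not been established. ST782, a 4b clone in the clinically important clonal complex 2, gives exactly his bands because it is missing LMOf2365_1900. So do some 1/2a strains in which lmo0737 has been lost and LMOf2365_2059 acquired. Both turn up in surface water. The pond and lettuce could therefore hold the same strain, labelled differently by two methods. His singleplex reactions merely verified which genes are there.

We recommend sequencing the eight pond isolates together with the lettuce isolate. He should compare their core-genome multilocus sequence types with one another and with serotyped references, then assign serotypes from those clusters. Finding lineage I is insufficient, as it contains both ST782 and genuine 1/2b. Full O and H serology would also settle the serotypes, although a shared serotype alone would not prove a source.

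The isolates may well be 1/2b, and no general error rate is available. Until he has checked them, the pond should remain under investigation.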